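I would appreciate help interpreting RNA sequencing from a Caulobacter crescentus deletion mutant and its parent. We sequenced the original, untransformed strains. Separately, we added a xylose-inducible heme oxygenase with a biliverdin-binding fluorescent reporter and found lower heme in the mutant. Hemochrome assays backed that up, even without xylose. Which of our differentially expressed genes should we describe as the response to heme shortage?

Your RNA came from cells without the sensor, whereas every heme value came from cells with it. The oxygenase consumes heme, may be expressed without xylose, and can affect the genotypes unequally. The mutant you sequenced might actually have excess heme.

Before labeling any genes, grow the untransformed pair beside the induced and uninduced reporter pairs, reproducing the medium, heme supply and harvest time used for sequencing. Quantify heme chemically per biomass and calculate R = mutant/parent for each pair. Only the untransformed R belongs with your RNA data.

Test for construct dependence using log(R with sensor) − log(R untransformed), asking whether its confidence interval across biological replicates excludes zero. Blot uninduced cells for tagged oxygenase. Cross-check the untransformed hemochrome result by porphyrin fluorescence with an unheated blank subtracted, treating disagreement as unresolved.

If that R is clearly below one, shortage remains a reasonable hypothesis for your expression changes. Otherwise, drop the label. I cannot predict which you will find, since evidence for reversals is sparse and comes from another species.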